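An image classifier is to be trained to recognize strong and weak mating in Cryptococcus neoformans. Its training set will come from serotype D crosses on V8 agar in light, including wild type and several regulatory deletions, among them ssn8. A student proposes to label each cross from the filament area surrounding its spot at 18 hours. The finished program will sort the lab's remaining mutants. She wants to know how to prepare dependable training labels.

The telling detail is that every label comes from one late view of the edge, in a collection that includes a repressor mutant.

**1. What would the classifier learn from these labels?**

It would learn to call a derepressed cross weak. Under these conditions, crosses lacking Ssn8 filament roughly 8 hours earlier than wild type, yet their fringe is thinner at 18 hours. Adding images would reinforce the mistake, and a test set labeled in the same way would conceal it. For the other deletions, such a reversal is possible but not certain.

**2. How should she collect the evidence for each label?**

She needs onset and the interior of a sparse spread, where the ssn8 advantage persists. She should grow the strains on YPD agar for 2 days at 30°C, suspend single colonies in sterile water, and combine opposite mating types equally. The set should cover wild-type crosses, crosses with one or both parents mutant, and reconstituted and overexpression crosses. Each parent also goes on V8 alone, because the ssn8 mutant makes filaments without a partner on filament agar.

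Part of each suspension is spotted on V8. The rest is diluted to give scattered cells, placed at one side of a slide thinly coated with V8 agar, and spread by tilting. With everything at 26°C in light, she examines both formats at 8–9, 18 and 44 hours. She photographs interiors at 100–200× and files edge images separately.

**3. Which observations should determine the labels?**

Onset and interiors should decide together, with credit only for filaments beyond those of the parents. Onset alone is insufficient, since crosses lacking the repressor Cwc1 show their advantage at 18 hours but not at 9. Results vary between labs, so she should check each label against her own spots and keep the spot images that agree. She should expect a conflict for ssn8, and then label that cross strong and train on its early and interior images.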